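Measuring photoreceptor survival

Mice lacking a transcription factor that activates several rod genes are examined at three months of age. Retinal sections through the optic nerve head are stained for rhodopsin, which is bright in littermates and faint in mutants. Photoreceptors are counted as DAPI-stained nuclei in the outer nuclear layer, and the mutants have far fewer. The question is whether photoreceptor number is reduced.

The usual approach compares counts from identically processed sections, and it fails when a mutation dims the marker used to recognize cells. Counting rhodopsin-positive cells could therefore exaggerate loss. Here, however, cells are identified by DNA and position, so a rod making little rhodopsin is still counted. Proceed normally, without reoptimizing the antibody stain. Count nuclei blind to genotype at matched distances from the optic nerve, divide by retinal length, and compare animal means. A lower count indicates fewer photoreceptors in that layer.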